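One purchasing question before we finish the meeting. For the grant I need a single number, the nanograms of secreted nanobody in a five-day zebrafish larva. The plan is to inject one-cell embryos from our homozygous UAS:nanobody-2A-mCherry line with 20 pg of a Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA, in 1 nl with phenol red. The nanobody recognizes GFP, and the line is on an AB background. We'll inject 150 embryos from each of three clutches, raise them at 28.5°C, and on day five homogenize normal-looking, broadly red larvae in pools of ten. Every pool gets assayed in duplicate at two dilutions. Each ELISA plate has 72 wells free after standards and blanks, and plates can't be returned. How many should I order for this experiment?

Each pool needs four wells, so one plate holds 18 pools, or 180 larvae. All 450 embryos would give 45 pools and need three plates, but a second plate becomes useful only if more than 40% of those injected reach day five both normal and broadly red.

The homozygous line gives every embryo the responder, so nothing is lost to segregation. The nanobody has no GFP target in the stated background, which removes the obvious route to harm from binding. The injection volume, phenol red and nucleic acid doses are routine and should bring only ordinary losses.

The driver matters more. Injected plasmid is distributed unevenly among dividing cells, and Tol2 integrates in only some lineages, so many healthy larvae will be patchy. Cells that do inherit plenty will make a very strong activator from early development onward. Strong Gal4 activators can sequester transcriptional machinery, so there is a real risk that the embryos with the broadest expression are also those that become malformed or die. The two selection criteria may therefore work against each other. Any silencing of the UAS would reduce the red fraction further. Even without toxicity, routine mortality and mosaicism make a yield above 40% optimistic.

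That argues against a second plate, but the first also needs justifying. It is useful only if some larvae are both normal and broadly red, and nothing stated puts a floor under that fraction. Redness reports the activity of the very protein that may do the harm.

How severe the harm is cannot be calculated from the dose. Limited experimental evidence in zebrafish indicates that ubiquitous Gal4-VPR, delivered with Tol2 transposase at around this amount, kills essentially all embryos by day five. Rare survivors probably express little driver, so injecting more would not supply the intended sample.

Order no plates now. Keep the UAS line, move Gal4-VPR under a heat-shock promoter, and try it in about 100 embryos, starting with daily one-hour shocks at 37°C from day two. Include shocked siblings given transposase alone, to separate driver toxicity from handling losses. Tolerance of the new construct still has to be shown, so count the normal, broadly red larvae on day five. Once that count supports a few pools of ten per clutch, order one plate, and describe the grant figure as the amount present after induction.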